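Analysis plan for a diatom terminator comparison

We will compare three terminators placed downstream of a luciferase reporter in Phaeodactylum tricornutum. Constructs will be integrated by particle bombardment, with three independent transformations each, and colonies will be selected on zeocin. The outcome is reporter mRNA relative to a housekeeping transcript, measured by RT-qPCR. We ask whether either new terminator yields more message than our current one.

Sampling for RNA will depend on a prior activity screen. From every transformation, we will assay 160 randomly picked colonies, correct for wild-type signal and chlorophyll, and record the proportion positive. If positives are uncommon, the five most active lines per transformation will be expanded, reassayed and pooled in equal cell numbers for DNase-treated RNA. If they predominate for every construct, unselected pools will be acceptable.

This rule guards against dilution by silent lines, which can push RT-qPCR ratios toward one while luciferase differences persist. Such lines often form the majority in Chlamydomonas, where expression frequencies extend from below 5% to near 80%.

Fold change will be 2^(−ΔΔCq) against the current terminator, with the transformation as the replicate. Enriched estimates will be described as applying to top expressers. The proportion positive, which terminators may themselves alter, and unselected pool activity will be separate outcomes.

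The rationale has limited support, varies among laboratories and may not transfer to diatoms. We will therefore also measure RNA from unselected pools, checking both sample types against wild-type and no-reverse-transcriptase controls and against their own luminescence.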